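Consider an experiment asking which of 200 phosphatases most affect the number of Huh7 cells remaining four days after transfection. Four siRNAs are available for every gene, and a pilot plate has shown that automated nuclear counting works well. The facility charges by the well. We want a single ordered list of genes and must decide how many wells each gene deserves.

Write a well's score as g + b + e, where g is the gene's effect, b is the sequence's off-target bias with variance B, and e is noise with variance E. Assuming independent errors, averaging four separate siRNAs over r runs costs 4r wells and leaves error variance

B/4 + E/(4r).

Now mix all four at quarter doses. If knockdown holds and each bias scales with dose, r wells leave

B/4 + E/r.

When bias dominates, these are similar, and increasing r never shrinks B/4. Additional sequences do.

Therefore, pool 5 nM of each siRNA and run two independent replicates, which permits quality control. With y = log2(count + 1), compute z = (y − median)/(1.4826 × median absolute deviation) over each plate's library wells, assuming most genes are inactive. Rank by mean z, then devote spare wells to new sequences for the leading genes.

The dose assumption is only plausible, and practical results are mixed. Check by screening a subset both ways with equal replication and correlating each with another vendor's averaged siRNAs. Retain pools unless bootstrapping over genes clearly favors singles.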